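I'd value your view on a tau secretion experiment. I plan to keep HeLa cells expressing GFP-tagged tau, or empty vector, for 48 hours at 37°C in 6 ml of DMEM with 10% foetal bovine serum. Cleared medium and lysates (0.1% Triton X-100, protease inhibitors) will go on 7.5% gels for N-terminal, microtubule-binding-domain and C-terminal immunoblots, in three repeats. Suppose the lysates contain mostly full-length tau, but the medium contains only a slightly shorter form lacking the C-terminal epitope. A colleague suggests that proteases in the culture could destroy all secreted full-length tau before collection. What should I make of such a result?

Tau is disordered and easily cut, so your colleague's idea deserves some thought. General degradation fits poorly, though. The shorter form shares nearly all of the same exposed sequence, yet it survives with its N-terminal and microtubule-binding epitopes intact. Proteases active enough to eliminate full-length tau should also attack that form, leaving smaller fragments or little signal.

The alternative is selective trimming of the C-terminus after release, which would have to be fast as well as specific. Cells release protein throughout the incubation, so some of the tau collected will have been outside for only a few hours. Assuming steady release and a detection limit of roughly 5%, the intact protein would need a half-life below about two hours to disappear from the blot. That is a demanding requirement in 10% serum, which is rich in protease inhibitors such as alpha-2-macroglobulin and alpha-1-antitrypsin. Slower trimming would leave both bands visible.

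Meanwhile, the lysates show that the C-terminal antibody works and that the construct makes intact protein. Simple cell rupture would release mostly that intact form.

I would therefore regard destruction in the medium as unlikely. The best reading is that the cells release predominantly C-terminally truncated tau, probably cut before or during export, although these blots do not identify the enzyme or the exact site.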